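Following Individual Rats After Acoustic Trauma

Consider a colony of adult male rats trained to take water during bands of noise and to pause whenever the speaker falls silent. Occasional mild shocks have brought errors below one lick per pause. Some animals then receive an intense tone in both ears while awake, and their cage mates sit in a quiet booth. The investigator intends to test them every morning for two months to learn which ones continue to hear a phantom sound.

Pausing lasts only while errors have consequences. Withdrawing shock seems to protect the tinnitus signal, but it lets even unexposed rats exceed their baseline cutoff. The investigator should therefore carry the final training schedule forward in all animals. Each receives the lowest one-second shock that interrupts spout contact, on at most half of silent licks, after a two-second grace period. Shocks are limited to two per preceding band and ten per session. Such restrained punishment can stabilize controls without erasing tinnitus-like licking. Confirm that stability in each cohort, and interpret recovery cautiously, because relearning remains possible.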